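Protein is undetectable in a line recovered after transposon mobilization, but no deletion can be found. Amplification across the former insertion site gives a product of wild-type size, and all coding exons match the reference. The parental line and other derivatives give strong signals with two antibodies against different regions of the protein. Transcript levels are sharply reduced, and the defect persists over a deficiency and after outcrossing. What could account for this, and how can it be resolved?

My best bet is a second lesion in the gene's noncoding DNA, such as a reinsertion or small deletion in the promoter, a UTR or an intron. That would leave the original site normal and the coding exons intact while disrupting transcription or splicing. The deficiency and outcrossing results point to the locus, and two antibodies plus low RNA make a detection artefact unlikely.

The causes I'd consider are these:

- The element, or a fragment, has reinserted nearby. It may have lost its marker, so test by PCR for element sequences, then locate it by inverse or splinkerette PCR.
- A deletion or inversion lies outside your amplicons, perhaps left by a hop followed by excision. Overlapping PCRs should reveal a large one, but losing just a few bases of an intronic regulatory element, even kilobases away, may silence the gene without shifting a band.
- A small footprint or indel at the original site disrupts a promoter or splice element. A few bases won't show on a gel, so sequence that product, especially if the insertion was in such an element.

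Start with that sequencing and the element PCR, since they take only days. Use DNA from mutant over deficiency, with the parent and a protein-positive excision alongside, because a balancer or other intact homologue would supply normal products and conceal even a simple deletion. Then tile the whole gene, introns included, and several kilobases upstream in 2 to 3 kb pieces, and sequence them even if their sizes are normal. Compare with those two controls, since the reference can't separate new lesions from strain polymorphisms. If you find only a small noncoding change, check its conservation across Drosophila species. Strong conservation suggests a regulatory role but doesn't prove it's the cause.

RT-PCR across successive exon junctions helps narrow the search: normal 5′ levels followed by a drop suggest premature termination, odd products suggest missplicing, and uniformly low levels, including intronic RNA, suggest a promoter or enhancer defect.

If that finds nothing convincing, get long-read genome sequence from the mutant and parent, which should show insertions and rearrangements directly. To establish causality, remobilize any intact element and look for restored protein, or repair the lesion with CRISPR. A genomic rescue will tie any phenotype to the gene. Until then, keep the line, describe it as a strong loss-of-function allele with an unidentified lesion, and check expression of the neighbouring genes.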